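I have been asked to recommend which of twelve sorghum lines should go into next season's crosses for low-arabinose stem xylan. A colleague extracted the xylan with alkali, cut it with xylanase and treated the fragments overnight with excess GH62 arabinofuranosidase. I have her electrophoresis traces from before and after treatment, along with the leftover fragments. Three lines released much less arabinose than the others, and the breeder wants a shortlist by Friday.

Those three might simply space their side chains more closely. GH62 can leave an arabinose attached when the next xylose carries arabinose or glucuronic acid, even overnight with excess enzyme, so I could be selecting for clustering. GH51 can remove those residues. I will digest separate aliquots of every line with each enzyme, alongside an isolated-arabinose control. If GH51 releases more, I will rebuild the shortlist from its values. Evidence for this blocking is limited and laboratories disagree, so I should first try our enzymes on known isolated and adjacent substitutions.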